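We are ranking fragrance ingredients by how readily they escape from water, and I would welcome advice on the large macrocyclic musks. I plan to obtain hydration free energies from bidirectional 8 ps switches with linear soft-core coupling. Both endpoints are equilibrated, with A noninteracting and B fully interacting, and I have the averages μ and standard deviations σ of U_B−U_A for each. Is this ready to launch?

Eight picoseconds gives water little time to vacate a musk-sized space, so linear coupling expels it late and wastefully. Add enveloping distribution sampling to your soft-core potentials:

U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)].

Slide the offset along E = (1−λ)μ_A + λμ_B, and begin with s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Because s is negative, leftover water strengthens the coupling and gets pushed out sooner.

Record work including the sliding offset, then correct the A-to-B Bennett estimate by adding E(1). Gains may vary with force field, so confirm on one musk that dissipation drops relative to linear coupling.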